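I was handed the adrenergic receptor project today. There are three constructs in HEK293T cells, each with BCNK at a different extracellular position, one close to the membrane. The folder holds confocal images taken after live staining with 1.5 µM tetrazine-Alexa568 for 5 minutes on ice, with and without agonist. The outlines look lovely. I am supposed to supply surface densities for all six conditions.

What I lack is the share of receptors that reacted. I could calculate it from solution kinetics, but cells give a minute or two of quick labeling and then only a trickle. I should expect about 20% at a good site, possibly less near the membrane or with agonist bound. Multiplying by five is only good for planning.

Could I force completion? Time and heat would buy little, and going past 1.6 µM could sicken the cells for a shrinking return.

So I need cytoplasmic eGFP fusions and six separate efficiencies. I'll get brightness per molecule, B, for both fluorophores by correlation spectroscopy in solution at my imaging settings, first unquenching the dye for 30 minutes with 500-fold excess BCNK. Then I'll photon-count 15-40 cells per condition, with one membrane mask for both colors. Each N is mean counts / (dwell time × B), and eGFP's gets divided by 0.8. Dye over eGFP gives efficiency, while N(eGFP) over the focal cross-section, πw₀z₀, gives equatorial density.

Other groups' experience is mixed, so I'll test whether low labeling holds here.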